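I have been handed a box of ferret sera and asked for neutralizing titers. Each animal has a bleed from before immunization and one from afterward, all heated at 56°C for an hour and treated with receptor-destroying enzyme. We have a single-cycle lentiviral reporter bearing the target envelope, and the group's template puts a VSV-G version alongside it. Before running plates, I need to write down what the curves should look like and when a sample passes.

Ordinarily I would draw VSV-G as a flat line at 100% and fail any serum that pulled it down, since these animals have never met VSV. But ferret serum can neutralize VSV-G nonspecifically, even after both treatments. Infectivity may sag in concentrated serum and recover with dilution, and my rule would then discard good samples.

My most important change is to start with RdPro, a modified envelope from the feline endogenous retrovirus RD114, which is reported to be unaffected by ferret serum. For mice either envelope would do, and for other species I would test both. The evidence is thin and gives me no size or frequency for the inhibition, so RdPro needs checking too.

1. I will pilot RdPro and VSV-G beside the target with several pre-immune and immune sera, using our actual cells, backbone and serum treatment. I must cover every dilution, especially the most concentrated.
2. For each virus separately, I will calculate percent infectivity as 100 × (signal with serum − background) / (signal without serum − background).
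3. I will accept a control that stays near 100% without a dose-dependent trend, taking my tolerance from the scatter among no-serum replicates.
4. Only then will I draw expected curves and write pass criteria, rechecking them whenever the serum source or treatment changes.

If VSV-G drops while RdPro holds and pre-immune serum spares the target, the effect is probably peculiar to VSV-G, and I can keep the titer. If both controls drop, I will look for cytotoxicity or general inhibition. If pre-immune serum inhibits the target, I will look into residual inhibitors or prior exposure.

What if I cannot get RdPro and VSV-G is inhibited? Dividing by it would understate neutralization. I would normalize to no-serum wells and judge specificity from each animal's earlier bleed.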